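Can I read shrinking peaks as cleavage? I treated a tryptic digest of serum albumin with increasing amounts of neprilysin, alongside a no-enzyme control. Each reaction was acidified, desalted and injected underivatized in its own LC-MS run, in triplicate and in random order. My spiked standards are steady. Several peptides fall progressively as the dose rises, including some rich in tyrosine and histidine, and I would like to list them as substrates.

Best answer: Yes, list them. Those residues are a concern when reactions are labeled with separate TMAB-NHS preparations, whose contaminants can iodinate tyrosine and histidine or cyanylate cysteine to different extents. In that design, you would exclude any peptide containing them, even its unmodified form. You injected your samples underivatized, so they never met those reagents, and discarding peptides would only waste good data. Normalize to your standards, subtract each treated-to-control ratio from one, and report the peptides whose dose-dependent loss holds across replicates, including those with tyrosine or histidine.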